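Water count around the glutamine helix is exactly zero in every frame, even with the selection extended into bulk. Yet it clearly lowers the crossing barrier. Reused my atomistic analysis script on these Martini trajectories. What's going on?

Most likely your selection matches nothing. Atomistic scripts look for SOL, TIP3, OW or OH2, whereas standard Martini water is a single bead named W. Zero even in bulk points to the analysis.

Print the size of the water selection without any distance condition.

- If it is zero, use the names in your topology, including WF for Martini 2 antifreeze. For polarizable water, count only the central bead.
- If it is nonzero, check the helix selection, since the backbone is BB rather than CA.
- If both work, check units, since MDAnalysis uses ångströms while MDTraj uses nanometers.

Also widen any 0.35 nm cutoff, which falls inside bead contact distance, to the first RDF minimum, around 0.7 nm. Bulk should give roughly 8 beads per nm³, each representing four waters.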